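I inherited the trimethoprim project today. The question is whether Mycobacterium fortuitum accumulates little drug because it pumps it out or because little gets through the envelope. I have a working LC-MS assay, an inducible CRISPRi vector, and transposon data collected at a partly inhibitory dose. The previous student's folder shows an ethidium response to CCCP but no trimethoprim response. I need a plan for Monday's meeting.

Ordinarily I would take the ethidium response as proof that CCCP worked and turn to ATP-driven exporters. But that control only covers ethidium under its own assay conditions. Trimethoprim export might respond differently to the gradient, or denser cells and longer incubation might weaken CCCP. This concern rests on a single drug and transporter in one species, so I cannot say how likely it is. I will match conditions, write "no detectable CCCP effect" if nothing changes, and keep proton-driven pumps in play.

First I will pick hits across families and confirm that knockdown sensitizes cells. Each gets 18–24 hours of depletion, alongside a non-targeting guide and same-family transporters that were not hits.

What if losing a protein just damages the envelope? I need cells that retain gross defects but cannot pump. After depletion, I will therefore fix half of each culture for an hour in paraformaldehyde, at 2% for ethidium and 4% for LC-MS. I can trust those cells only if CCCP raises ethidium solely in live samples and a known wall defect raises it in both.

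Next comes trimethoprim at 20 µM for four hours, followed by two cold washes. With both signals normalized to an internal standard, A = pellet signal / (initial medium signal × optical density). Fixation shifts the baseline, so live and fixed cells each need their own R = A(depleted) / A(undepleted), across biological replicates. If only the live ratio exceeds one, I favor efflux. If both do, I suspect permeability, possibly with efflux too. Calcein AM accumulation should stay unchanged for a selective pump.

Finally, I will add back a guide-resistant gene with its operon partner, beside an equally expressed transport-inactive version. Only the active one should lower accumulation. Growth will not settle this, since inactive protein can partly rescue it.

Even then I will not have proved direct transport. Redundant pumps could hide an effect, and metabolism-dependent uptake or breakdown would undermine my fixed comparison.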